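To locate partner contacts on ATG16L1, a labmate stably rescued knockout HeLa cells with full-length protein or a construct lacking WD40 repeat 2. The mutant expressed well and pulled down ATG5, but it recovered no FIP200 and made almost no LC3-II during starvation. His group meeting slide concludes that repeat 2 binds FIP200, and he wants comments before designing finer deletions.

The slide's conclusion does not follow. The known FIP200 site lies outside the propeller and remains in this construct. Removing one repeat disrupts the whole ring, and the remnant can disable that site, perhaps through misfolding or obstruction. Other repeat deletions would probably lose lipidation too.

The decisive addition is an expression-matched line lacking the entire WD40 domain. He should starve it alongside knockout, full-length and repeat 2 deletion cells for 0, 1, 3, 6 and 12 hours. Flux is the loading-corrected LC3-II difference between bafilomycin and vehicle samples. He should also repeat the pull-downs before and after starvation, adding WIPI2. If removing more protein restores some lipidation and FIP200 binding, interference is the better explanation.

He should not assume that the new line is normal. It may respond hours late and degrade little at rest, so he should also compare long-lived protein turnover between untreated lines. Binding evidence is thin and laboratories differ over whole-domain deletion, which makes checking in his own cells necessary.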